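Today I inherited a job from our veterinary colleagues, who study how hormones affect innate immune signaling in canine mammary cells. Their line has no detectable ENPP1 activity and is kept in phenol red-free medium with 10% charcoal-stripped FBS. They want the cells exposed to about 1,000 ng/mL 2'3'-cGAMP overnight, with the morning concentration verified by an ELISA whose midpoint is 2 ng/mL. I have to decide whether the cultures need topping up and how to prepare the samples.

One dose should be enough. With normal FBS I would expect soluble ENPP1 to consume it, but charcoal-stripped serum can be missing that activity, even though most proteins survive stripping. The dog cells add none, so most cGAMP should still be there by morning, and topping up would overshoot the intended exposure.

I will dilute both evening and morning samples 1:500, from 1,000 divided by 2. Since the evidence comes from a single serum product, I will first spike their medium alone and confirm that nearly all remains after overnight incubation.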